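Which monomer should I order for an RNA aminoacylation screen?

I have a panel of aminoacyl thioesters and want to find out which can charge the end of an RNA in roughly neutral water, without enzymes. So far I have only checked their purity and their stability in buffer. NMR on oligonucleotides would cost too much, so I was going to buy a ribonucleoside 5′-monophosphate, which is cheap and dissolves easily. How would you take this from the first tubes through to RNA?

Yields in this reaction depend strongly on what sits at the ribose's 5′ position. Nucleosides and phosphodiesters react comparably, whereas 5′-mono-, di- and triphosphates react far less. The likely explanation, inferred from reactivity trends, is that extra negative charge raises the pKa of the 2′,3′-diol. RNA's last residue is attached through a singly charged diester, so a monophosphate would understate its reactivity and could give you false negatives.

Order plain adenosine. It needs no protection, because its 5′-hydroxyl is hardly acylated. Don't simplify further to glycerol, which does not react.

1. Mix about 20 mM adenosine and 200 mM thioester in 0.5–1 M MES, pH 6.5, at room temperature. If the nucleoside won't dissolve, use 2 mM. Leave the donor's amine free, since N-acylation blocks transfer. Going to pH 8–9 buys speed at the cost of yield, selectivity and ester stability.
2. Record proton spectra for at least a day. From the H1′ integrals, calculate yield = (2′-ester + 3′-ester + bis-ester) / all nucleoside species. Expect a fifth to a quarter with a simple alanine thioester.
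3. Test 2′-deoxy and 2′,3′-dideoxy nucleosides. Both should stay almost untouched if the diol is the reacting site.
4. Try your hits on a labelled oligonucleotide annealed to its complement. Pairing suppresses acylation of internal 2′-hydroxyls, which would inflate the apparent terminal yield. DNA ending in one ribonucleotide also works.
5. Analyse the products on cold denaturing gels near pH 5 to preserve the esters. Include a duplex whose labelled strand ends in a 3′-phosphate, which should give almost nothing.

Labs have had mixed results, so run the monophosphate alongside adenosine to check the penalty yourself. Close rankings may not survive the move to RNA, and overhangs or catalytic folds alter yields. If you later use enzymes, organic solvents or donors strong enough to acylate phosphates, first compare the nucleoside, a monoester and a diester against a short RNA.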